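Anyone culturing Leishmania would assume that fluorescent parasites with intact membranes will recover once a drug is washed out. My reading says that after certain treatments they mostly don't, while some apparently dead cultures do. The reason lines differ is unknown. I take from this that having the parts in place is different from being able to use them.

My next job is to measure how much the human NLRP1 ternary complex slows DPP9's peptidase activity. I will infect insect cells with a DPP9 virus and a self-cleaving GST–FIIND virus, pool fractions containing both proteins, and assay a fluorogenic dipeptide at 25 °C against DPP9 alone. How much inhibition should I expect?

I would be choosing material by what it contains and then crediting it with a function that takes another step. My two-protein fractions are like the fluorescent parasites, and plugging the active site with free UPA is like dividing. If that step fails, I should see little inhibition, and might wrongly decide that the ternary complex leaves DPP9 fully active.

Unlike the parasite problem, this one has a known cause and a remedy. FIIND's halves stay tightly together after autocleavage, so too little UPA may be freed. FIIND still copurifies with DPP9, but weakly enough to leave on dilution.

Since other groups get varying results, I'll prepare my planned batch beside one with a third virus, encoding SUMO joined directly to UPA residue 1213. Both will go through SEC–MALS at 0.5–1 mg/ml. I'll treat 190–200 kDa as bare DPP9 dimer, and take the leading 250–265 kDa fractions into the activity assay.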